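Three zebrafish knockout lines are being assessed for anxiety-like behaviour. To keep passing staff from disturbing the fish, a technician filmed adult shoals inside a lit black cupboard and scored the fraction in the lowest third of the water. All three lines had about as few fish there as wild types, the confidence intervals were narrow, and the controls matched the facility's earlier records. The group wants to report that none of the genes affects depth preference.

**1. Is that conclusion justified?**

Not yet. A sheltered cupboard can erase severe bottom-dwelling that appears in the open room. Wild types may swim alike in both places, so normal controls and narrow intervals cannot exclude this. Enclosure can also reveal surface-dwelling, which bottom-only scoring can miss.

**2. What should the technician do?**

Test every line both in the cupboard and uncovered on a table mid-room, keeping the tank, water depth and, where possible, brightness the same. Let fresh shoals of ten settle for five minutes, then film from the side for ten. Average top, middle and bottom occupancy per shoal, choosing shoal numbers from pilot variance. Calculate D = mutant mean − wild-type mean in each setting, then test D(exposed) − D(enclosed). Report a negative only if the intervals exclude a meaningful effect in both named settings.

**3. How should a difference be checked?**

Evidence for masking comes from one gene family in one laboratory, so compare covered and exposed home tanks too. Add a single-fish novel tank test, an independent allele and an endurance test. Do not read surface-dwelling as low anxiety.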